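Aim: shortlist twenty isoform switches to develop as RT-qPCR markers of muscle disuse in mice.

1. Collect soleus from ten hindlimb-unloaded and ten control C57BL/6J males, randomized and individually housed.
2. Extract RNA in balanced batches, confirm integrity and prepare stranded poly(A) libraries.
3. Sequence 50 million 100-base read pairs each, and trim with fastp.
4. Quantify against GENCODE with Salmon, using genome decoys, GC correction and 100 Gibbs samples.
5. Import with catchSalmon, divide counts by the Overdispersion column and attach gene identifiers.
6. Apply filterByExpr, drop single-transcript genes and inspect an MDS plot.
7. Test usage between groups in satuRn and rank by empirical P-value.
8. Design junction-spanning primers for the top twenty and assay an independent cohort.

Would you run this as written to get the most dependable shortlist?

With only twenty assays to develop, what matters most is how reliably real switches reach the top of your ranking.

The sampling looks appropriate. Housing both groups individually avoids confounding isolation with unloading. Atrophy changes fibre type and overall expression, but testing usage within genes accounts for changes in gene abundance, and a fibre-related switch can still mark disuse. Poly(A) selection can bias coverage in degraded RNA, which your integrity checks address. Genome decoys reduce spurious assignments, and filtering before dropping single-transcript genes is the right order. Some isoforms will lack a unique junction, but primer design will reveal that.

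The less obvious issue is the handover between steps 5 and 7. Dividing by the overdispersion is meant to restore a count-like relationship between mean and variance. However, each transcript gets its own divisor, so it also changes the apparent composition of the gene. Two equally abundant isoforms with divisors of one and nine now appear to split ninety to ten.

That matters because satuRn models each transcript as a proportion of its gene's summed counts. With two isoforms, the distortion is largely a constant shift in log odds and cancels between groups. With several, it reweights the comparison towards easily assigned transcripts, and assignment errors that previously cancelled in the total may no longer do so. Meanwhile, satuRn already estimates a dispersion for each transcript's proportion, so the benefit of division is uncertain, and results on how it affects each method's rankings are mixed across labs. Its empirical P-values recentre and rescale the statistics globally, which cannot repair transcript-specific distortions. Count models comparing transcript fold changes within a gene are a more natural fit, because a constant divisor is absorbed into each transcript's baseline. Your independent cohort would reject false leads, but could not recover missed switches.

I would make one change: keep the divided counts, but test and rank them with edgeR's quasi-likelihood fit and diffSplice in step 7. I am moderately confident this lowers the risk of misranking, although the strongest switches should survive either analysis.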